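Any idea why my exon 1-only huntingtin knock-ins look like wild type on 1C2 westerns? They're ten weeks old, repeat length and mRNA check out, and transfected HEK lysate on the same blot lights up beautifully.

My best bet is that 1C2 is missing the protein, as it can with endogenous exon 1 despite the long polyglutamine tract. Your HEK control shows the blot works, but says little about sensitivity at endogenous levels.

Reblot sonicated, uncleared lysate with mEM48, starting at 1:50, to detect soluble and aggregated forms. Check that your allele has its human epitope, just after the proline-rich region. 1B12 and 11G2 are alternatives. Transfer the stacking gel too, using nitrocellulose, since PVDF can lose exon 1. Results vary between labs, so check against wild-type and repeat-matched exon 1 transgenic brain.

If that fails:

- The protein may have aggregated. Run uncleared homogenate in 2% SDS through a 0.2 µm cellulose acetate filter trap and probe with MW8, S830 or EM48. Signal only in mutants confirms it. To recover monomer, treat the pellet with concentrated formic acid for an hour at 37°C, dry it, neutralise and blot.
- Soluble protein may simply be scarce. Try fresh cortex or striatum from two- to four-week-old mice. Dilute the HEK lysate into wild-type brain lysate to gauge sensitivity, then immunoprecipitate from about 1 mg with MW1 or 3B5H10 and detect with MW8.
- The band may be obscured. With 140 glutamines, it runs near 50 kDa on Tris-glycine gradients but can reach 100 on Tris-acetate, while TBP and mouse IgG give bands in both genotypes. Image the whole lane and include a secondary-only control.

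If all are blank, try MW8 staining of sections or an exon 1 HTRF assay before concluding that the protein is absent.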